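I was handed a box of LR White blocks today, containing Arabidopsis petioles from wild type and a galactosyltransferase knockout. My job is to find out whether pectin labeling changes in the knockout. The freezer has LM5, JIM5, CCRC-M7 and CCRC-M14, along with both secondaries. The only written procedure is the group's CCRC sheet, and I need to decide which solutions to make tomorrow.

The sheet specifies 500 mM NaCl. That suits the mouse CCRC antibodies, but LM5 and JIM5 might bind poorly, and I could mistake that for missing pectin. They will get their own slides, with 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, for every wash. I must dilute the anti-rat secondary in it too.

This rests on one group's experience, so I'll try neighboring sections at both salt levels, with equal exposures, positive tissue and no-primary controls. Only then would I blame faintness on the secondary or the petioles.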